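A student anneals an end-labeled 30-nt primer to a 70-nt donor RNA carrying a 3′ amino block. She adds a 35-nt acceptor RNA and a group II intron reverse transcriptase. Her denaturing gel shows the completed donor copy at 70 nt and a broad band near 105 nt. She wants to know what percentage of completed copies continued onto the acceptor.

**Does 105 nt identify an acceptor product?**

No. The enzyme can jump to another donor, internally or at its end, despite the block. Free primer starting directly at a donor's end could also give about 100 nt.

**What should she do?**

She should excise and sequence all longer bands, amplifying without requiring acceptor sequence. The error has no established general size.

**What counts as acceptor switching?**

Multiply each band's intensity by its fraction of reads showing a properly primed, complete donor copy continuing into acceptor. Sum these, then divide by the signal from all properly primed, completed copies, switched or not.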